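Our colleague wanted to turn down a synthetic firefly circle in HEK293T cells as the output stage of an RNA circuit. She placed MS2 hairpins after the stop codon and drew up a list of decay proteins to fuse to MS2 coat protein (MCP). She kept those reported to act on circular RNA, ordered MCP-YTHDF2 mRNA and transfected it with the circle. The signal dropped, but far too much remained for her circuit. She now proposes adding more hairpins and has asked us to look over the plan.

She should change the effector before rebuilding the target. Her shortlist left out the two best starting candidates, CNOT7 and DCP1A. They look irrelevant because they belong to deadenylation and decapping, and a circle has neither tail nor cap. Yet either one, once tethered, can cut output from a synthetic circle about tenfold or more. Partial repression by YTHDF2 is unsurprising, since on circles backspliced in cells it tends to leave more than half the signal. That is a different format, so the size of the gap is approximate.

Nor should she rebuild her list around enzyme activities. CNOT7 represses even with its active site disabled, and DCP2, which actually removes caps, cannot be assumed to substitute for DCP1A. Measured repression should decide.

We recommend the following repeat.

1. Prepare capped, tailed mRNAs for the CNOT7 and DCP1A fusions and for Flag-MCP, keeping YTHDF2 for comparison. TOB2, CNOT2, CNOT4 and ZC3HAV1 are fallbacks supported by plasmid assays.
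2. Stay with synthetic circles, as plasmids let effectors act on splicing or precursors. Treat the RNA with RNase R and inspect a gel for surviving linear material.
3. Plate 20,000 cells per well in a 96-well plate. A day later, transfect 75 ng of effector mRNA, 12.5 ng of firefly circle and 12.5 ng of a Renilla circle lacking hairpins.
4. After 48 hours, compute remaining output as (firefly/Renilla with effector) ÷ (firefly/Renilla with Flag-MCP). About 0.1 or below is a reasonable expectation.
5. Verify that a hairpin-free firefly circle escapes repression and that raw Renilla is stable. Then vary dose and timing.
6. Quantify the circle by RT-qPCR across its junction before claiming decay. Steady RNA points toward translational repression, although endosomal RNA can conceal losses. CNOT7 D40A tests catalytic dependence and must not serve as a negative control.

Support for this on synthetic circles is narrow, so she must check that the residual output with her IRES and hairpin placement is low enough for the circuit.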